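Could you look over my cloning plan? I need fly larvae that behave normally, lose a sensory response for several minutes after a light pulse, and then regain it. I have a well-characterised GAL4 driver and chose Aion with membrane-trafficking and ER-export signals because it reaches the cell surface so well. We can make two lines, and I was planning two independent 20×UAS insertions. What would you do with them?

Make one of them 5×UAS, put both at attP2, and treat the weaker one as your likely working line. Better surface delivery means you need less opsin. Adding a strong vector can disturb behaviour before you ever activate the channel, and both of your proposed insertions could share that defect. I would also leave out Syn21 as a precaution.

Your first experiment should use no activating light. Rear retinal-fed larvae in darkness and compare them with parental and no-retinal controls. If a line is abnormal, rule out stray illumination and move to lower expression, however well it responds to blue light.

Next, try 30 seconds of 460 nm at 0.08 mW/cm². Use separate animals to check suppression throughout your interval and recovery after immediate 595 nm light at 7 mW/cm². Expect a residual response.

Choose 20×UAS only if 5×UAS inhibits too little and the stronger line also passes the dark test. The concern comes from one nociceptive circuit, so your own comparison should decide.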